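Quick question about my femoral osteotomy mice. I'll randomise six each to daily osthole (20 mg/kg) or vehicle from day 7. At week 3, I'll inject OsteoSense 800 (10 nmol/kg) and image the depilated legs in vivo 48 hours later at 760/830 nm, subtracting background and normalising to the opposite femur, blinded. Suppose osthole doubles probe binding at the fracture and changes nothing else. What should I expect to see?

The measured signal is approximately the amount of bound probe multiplied by the fraction of light that passes through the overlying tissue, plus background. The question is whether anything in that relationship would stop a doubling from showing.

Skin and muscle do absorb and scatter light, even at 760/830 nm, and a mouse femur lies under a few millimetres of tissue. That loss is multiplicative, however, so twice the probe under the same tissue still gives twice the signal. Callus and scarring may make the operated leg differ optically from the opposite one, but both groups share that difference. Creating or erasing a twofold effect would require roughly a twofold difference in transmission between groups, and the supposition that osthole changes nothing else excludes that.

Additive signal could compress the ratio, since autofluorescence and unbound probe would not double. At these wavelengths autofluorescence is low, depilation removes interference from fur, and 48 hours allows most free bisphosphonate probe to clear. A mineralising three-week callus should bind the probe strongly, so what remains after background subtraction should be small by comparison. Scattered light from neighbouring intact bone could dilute the effect slightly. As an illustration, if a fifth of the control signal came from such unchanged sources, a true doubling would read as 1.8-fold.

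The opposite femur would be a misleading reference if osthole also raised its uptake, but here it is unchanged by assumption. It therefore corrects usefully for differences in injected dose and clearance.

The osthole group should show a background-subtracted fracture-to-opposite-femur ratio about twice that of the vehicle group, or slightly less. If vehicle mice average 3, for example, treated mice should average roughly 5.5 to 6, with similar opposite-femur signals in both groups. A consistently sized region drawn closely around the callus will keep the result nearest to twofold.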